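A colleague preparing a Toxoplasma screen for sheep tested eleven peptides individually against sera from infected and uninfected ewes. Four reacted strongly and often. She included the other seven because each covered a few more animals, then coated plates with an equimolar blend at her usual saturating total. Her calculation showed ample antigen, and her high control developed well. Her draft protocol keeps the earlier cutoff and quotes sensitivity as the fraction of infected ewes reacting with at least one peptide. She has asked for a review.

An ELISA reading comes from antibody that stays bound through the washes. In her original wells, identical peptides lay side by side, allowing antibodies to grip with both arms. In the blend, only about one neighbor in eleven matches. That probably explains why blended wells tend to read lower than a serum's best individual well, however ample the antigen.

The quoted sensitivity therefore belongs to the separate wells. The ewes covered only by her seven weaker peptides are the likeliest to be lost, and a high control cannot reveal this. Strong panels may give up a few percentage points, while moderate ones may give up twenty or more. I recommend these revisions.

1. Rank the peptides by signal height and frequency of recognition, giving little credit for borderline reactions.
2. Make the four strong peptides the starting blend, each at a quarter of the total concentration. Ideally they should represent several proteins. This is the most important change.
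3. Test the blends beside their members on the same sera, with one conjugate and substrate. Include ewes that react weakly or to only one peptide, and subtract each serum's no-peptide background.
4. Replace the inherited cutoff with one determined for each blend from uninfected ewes.
5. Divide each ewe's blended signal by her highest individual signal to obtain retention, and summarize weak reactors separately. Flag animals whose best signal falls below the blend's cutoff divided by typical retention.
6. Try the remaining peptides one at a time. Each dilutes the strong ones, so accept it only if more ewes are gained than lost at the same specificity.
7. Report sensitivity from independent sera, alongside that of separate wells and the best single peptide.

Even the four-peptide version needs this check, since small blends work well in some laboratories and poorly in others. If it misses too many ewes, she should retain separate wells or seek stronger epitopes.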